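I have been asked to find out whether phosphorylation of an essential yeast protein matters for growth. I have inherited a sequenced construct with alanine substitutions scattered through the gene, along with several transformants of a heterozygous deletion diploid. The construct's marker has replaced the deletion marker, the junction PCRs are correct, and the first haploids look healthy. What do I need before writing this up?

A quick report that the sites are dispensable could credit healthy growth to mutations the cells no longer have. The intact chromosome offered a wild-type template during integration, so recombination or repair could have erased substitutions without disturbing the marker or junctions. If the complete allele is lethal, my survivors will be precisely those that lost critical changes or were otherwise rescued. The mechanism and frequency of loss are unsettled, so I have to look directly.

1. Above all, I will amplify and sequence the whole gene from genomic DNA of haploids from several independent transformants. I will check every substitution, particularly near fragment ends and far from the marker. Mixed peaks would suggest an additional wild-type copy.

2. I will look for four viable spores and 2:2 marker segregation. If marked spores die, I will sequence the integrated allele in their parent, which may hold the complete mutant.

3. I will label strains by their actual substitutions. A reverted site is untested, and its reversion does not prove it important.

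4. If sites keep reverting, I will introduce the complete allele with its native promoter on a centromeric plasmid, which needs no integration. I will sporulate, recover haploids with both deletion and plasmid, and verify the allele again. Since copy number varies, my control will be the wild-type gene on the same vector.

5. I will check that phosphorylation fell by dividing shifted signal by the protein's total immunoblot signal and normalizing to wild type on the same gel, using at least three independent samples. This is only a proxy, and some shift may persist.

6. I will seek subtler defects in pathway kinetics, localization, and backgrounds lacking parallel pathways.

If a verified strain grows normally, I can call phosphorylation at the confirmed sites unnecessary under these conditions, although unmapped sites may still matter.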